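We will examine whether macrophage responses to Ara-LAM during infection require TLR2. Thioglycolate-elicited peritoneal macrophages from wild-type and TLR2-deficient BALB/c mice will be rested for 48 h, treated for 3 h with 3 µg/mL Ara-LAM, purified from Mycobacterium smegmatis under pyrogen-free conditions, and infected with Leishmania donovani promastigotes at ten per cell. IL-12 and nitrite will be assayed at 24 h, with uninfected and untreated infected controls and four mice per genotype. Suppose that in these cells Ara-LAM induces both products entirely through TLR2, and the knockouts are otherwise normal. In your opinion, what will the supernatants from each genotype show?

Wild-type macrophages given Ara-LAM before infection should release clearly more IL-12 and nitrite than untreated infected cells. In the TLR2-deficient cultures, Ara-LAM should make no appreciable difference, leaving both products near the levels in their own untreated infected controls. Uninfected cells of both genotypes should be near baseline.

L. donovani promastigotes are poor inducers of IL-12 and nitric oxide and tend to suppress both, so infection alone should give low readings. The three-hour pretreatment lets Ara-LAM signal through TLR2, MyD88 and NF-κB before that suppression takes hold. By 24 hours, there has been time for IL-12 secretion and for inducible nitric oxide synthase to generate measurable nitrite. The knockouts lack the receptor that starts this sequence.

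Endotoxin is a natural thought with any bacterial glycolipid, since it could induce both products through TLR4 and make the knockouts appear responsive. However, M. smegmatis makes no lipopolysaccharide, so it would have to be introduced during handling, which pyrogen-free purification guards against. Both genotypes also retain TLR4, so endotoxin would stimulate both and could not account for a response confined to the wild type. It gives no reason to change the prediction.

Four mice per genotype is reasonable for an effect this distinct. An Ara-LAM-induced rise in the wild type that disappears in the knockouts would support the conclusion that these responses require TLR2.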